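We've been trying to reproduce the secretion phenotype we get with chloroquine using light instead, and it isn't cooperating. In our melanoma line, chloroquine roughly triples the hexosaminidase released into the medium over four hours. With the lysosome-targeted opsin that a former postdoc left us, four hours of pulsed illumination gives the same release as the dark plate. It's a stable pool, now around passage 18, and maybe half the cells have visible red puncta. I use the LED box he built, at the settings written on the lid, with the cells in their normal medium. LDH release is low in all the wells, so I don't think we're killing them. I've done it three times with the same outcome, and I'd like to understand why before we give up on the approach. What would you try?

My best bet is that the light isn't raising lysosomal pH enough, so measure that before repeating the secretion assay. Load a ratiometric pH dextran overnight, chase for three hours, and compare red and non-red cells during illumination or immediately afterwards, since pH can recover within minutes. Use 10 to 20 mM ammonium chloride as the positive control.

These are the causes I'd consider, likeliest first:

- The opsin may be wrong for the job. Chloroquine alkalinizes, whereas lysosomal Arch-type pumps are generally built to acidify. Even lyso-ChR2, despite conducting protons, can acidify while the V-ATPase is active. Sequence the plasmid, and if you have either and pH doesn't rise, switch to the lysosome-targeted chloride pump NpHR3.0, a halorhodopsin. The direction may vary with cell type, so confirm it in your line.
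- The light may be too weak or the wrong colour. ChR2 needs about 470 nm and halorhodopsin about 590 nm. Measure power at the cells. For hours of NpHR3.0 stimulation, start with 80 ms pulses at 5 Hz and about 2 mW/cm², then vary the power and duty cycle while watching the temperature. A pH response under the microscope but not the box points here.
- Too few cells may express it well. Thaw an early vial or sort for red cells, and check overlap with LAMP1. Half the pool responding fully should still double release, so this alone is unlikely to explain it.
- Retinal may be limiting. Try 1 to 5 µM all-trans retinal overnight, including in the dark controls.
- Raising pH may not be sufficient, because chloroquine also swells lysosomes and stresses their membranes.

To test that last possibility, run 100 nM bafilomycin beside chloroquine for four hours. If bafilomycin raises pH without increasing release, an opsin is unlikely to reproduce your phenotype, and I'd stop there. If it does increase release, optimizing is worthwhile, with ammonium chloride and washout as your reversible fallback.

For the next secretion run, use phenol red-free medium with little or heat-inactivated serum, since serum contributes its own hexosaminidase. Express release as a percentage of total activity, and include illuminated parental cells.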